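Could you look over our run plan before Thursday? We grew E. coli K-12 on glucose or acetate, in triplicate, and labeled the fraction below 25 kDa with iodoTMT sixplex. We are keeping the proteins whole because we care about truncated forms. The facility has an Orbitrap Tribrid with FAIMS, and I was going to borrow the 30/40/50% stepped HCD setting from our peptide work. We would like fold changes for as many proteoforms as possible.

Replace the stepped scan with two MS2 scans of each precursor: CID at 25% normalized collision energy to identify it, and HCD at 80% to quantify it. Peptides yield sequence ions and reporters at similar energies, but whole proteins hold on to their reporters until they are hit much harder. With your borrowed setting, roughly three quarters of the cysteine-containing identifications could lack at least one channel, even though the remaining ratios look convincing. Splitting the jobs sacrifices about 30% of identifications and nearly doubles the number you can quantify.

Then work through the following.

1. Set isolation to 2 m/z. A 3 m/z window tends to flatten ratios a little, while 1.2 m/z is likely to cost quantifications without helping.
2. Turn on FAIMS and step the compensation voltage. Expect a large gain in yield, perhaps threefold, and less compression. Include more negative voltages for your short truncation products.
3. Run a pilot, and count what share of cysteine-containing identifications show every reporter. Expect only about 60% even now.
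4. Project your total as identifications × cysteine-containing fraction × that share. For example, 1,500 × 0.4 × 0.6 gives 360.
5. Use FLASHDeconv to merge reporter intensities across scans within 10 ppm in deconvolved precursor mass and 30 seconds in time, including unidentified scans.
6. Calculate acetate-to-glucose ratios only for proteoforms with a cysteine and six reporters. Treat reporter signal on cysteine-free forms as a warning of co-isolation.
7. Separate the pooled sample into gel fractions only if you need more depth, since run time grows much faster than yield.

Before trusting the size of the changes, measure compression with E. coli labeled at known ratios in a background of equally labeled yeast protein. Few energy combinations have been explored, so adjust mine if needed, judging by the number of fully quantified proteoforms.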